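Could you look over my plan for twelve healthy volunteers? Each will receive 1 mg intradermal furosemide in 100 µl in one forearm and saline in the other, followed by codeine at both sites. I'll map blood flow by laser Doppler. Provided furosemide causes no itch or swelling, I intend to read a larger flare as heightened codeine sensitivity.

Add a session without codeine. In healthy forearm skin, that dose roughly doubles saline's flare, the area of increased blood flow, with no itch or swelling to warn you. Findings vary among laboratories, so image 100 µl of your furosemide against 100 µl of saline in opposite arms and subtract within each person. If the flares match and neither site itches or swells, proceed. If they differ, first try both solutions with and without codeine, asking whether codeine widens the gap. Book those scans before the main experiment.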